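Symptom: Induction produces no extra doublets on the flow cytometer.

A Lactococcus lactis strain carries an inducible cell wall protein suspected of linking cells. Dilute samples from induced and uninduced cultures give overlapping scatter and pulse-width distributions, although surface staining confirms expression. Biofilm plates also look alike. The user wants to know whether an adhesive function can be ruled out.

Possible cause: The cytometer counts clusters that form in suspension and survive handling, while biofilm plates require surface attachment. Either can miss a protein that makes packed cells harder to separate.

Action: Measure release from an unbroken pellet. Spinning cells down and resuspending them for cytometry would discard that information.

1. Bring induced, uninduced and inducer-treated vector cultures to OD600 0.5.
2. Pellet 5 mL of each in identical tubes for five minutes at about 3,200 × g.
3. Move the tubes, with their contents undisturbed, to a 33 rpm roller.
4. Measure OD600 in the top layer at the start and about every 20 minutes for two hours.
5. Multiply each interval's length by its mean OD and add the products.
6. Compare these totals from at least three independent experiments using ANOVA and Tukey's test.

Interpretation: A lower total indicates resistance to dispersal, provided fully resuspended tubes have similar densities. Packing or sticking to the tube may contribute. Validation is limited, so pilot the timing until controls disperse across several readings.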